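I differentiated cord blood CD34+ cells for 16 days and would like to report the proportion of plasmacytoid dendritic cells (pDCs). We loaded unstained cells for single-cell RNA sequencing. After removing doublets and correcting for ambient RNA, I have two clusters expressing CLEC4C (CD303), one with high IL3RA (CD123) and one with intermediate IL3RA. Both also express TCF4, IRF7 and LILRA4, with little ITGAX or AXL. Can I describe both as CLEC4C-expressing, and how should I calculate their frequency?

Yes, you can annotate and count them in the ordinary way.

A CD123-intermediate population in these cultures deserves suspicion when its CD303 signal comes from antibody staining. Such cells can hold the antibody nonspecifically, probably through the Fc receptor CD64, even after a conventional Fc block. That situation calls for testing human IgG together with a commercial blocker. Your cells were unstained, however, and your signal comes from transcripts. Antibody binding cannot have produced it, so a blocking comparison would add nothing.

Check that each cluster has reasonable sequencing depth and that the difference in IL3RA does not merely follow library size. Label both as CLEC4C-expressing cells with a pDC transcriptional profile, citing TCF4, IRF7 and LILRA4 in support. For each culture, divide the number of cells in each cluster by all cells passing quality control, then report the two fractions and their sum.

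State that these are proportions of captured cells. If you also want to claim that they produce IFN-α, measure that after stimulation.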